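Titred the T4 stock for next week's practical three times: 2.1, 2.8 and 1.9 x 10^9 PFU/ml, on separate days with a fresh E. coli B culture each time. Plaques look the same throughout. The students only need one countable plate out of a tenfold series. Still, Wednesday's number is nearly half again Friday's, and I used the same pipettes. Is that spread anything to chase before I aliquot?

No, that is normal plaque assay scatter, so go ahead and aliquot. Your titres average 2.3 x 10^9 PFU/ml with a coefficient of variation of about 20%. Counting 100 plaques carries about 10% sampling error alone, and serial dilution and different cultures readily explain the rest.

For the practical, I would set it up this way:

1. Label the stock 2.3 x 10^9 PFU/ml, mix it gently and keep the aliquots at 4°C. T4 will hold well until next week, so there is no need to freeze it.

2. Have the students plate 100 µl of the 10^-5, 10^-6, 10^-7 and 10^-8 dilutions. They should see a crowded or nearly confluent plate, then roughly 230, 23 and 2 plaques.

3. Ask them to change tips and mix at every step, since carryover can shift their counts far more than the spread you saw.

Even your lowest and highest titres would put 190 and 280 plaques on the 10^-6 plate, both within the usual countable range of 30 to 300. If those plaques run together, the 10^-7 plate will still give a usable estimate.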